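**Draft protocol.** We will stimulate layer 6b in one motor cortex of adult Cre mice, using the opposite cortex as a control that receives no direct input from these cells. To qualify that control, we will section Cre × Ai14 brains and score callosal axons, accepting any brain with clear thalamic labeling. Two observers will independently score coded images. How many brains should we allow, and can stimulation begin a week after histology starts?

**Comments.** Observer bias is the usual objection to hoping for a negative, but independent scoring of coded images addresses it.

Both numbers and timing depend instead on your acceptance rule, which uses a plentiful signal to approve the search for a scarce one. Below a method's threshold, something real reads as nothing on every repeat. In sparse neuronal labeling, for example, a dose of activating virus sufficient for hippocampal cells can leave infected Purkinje cells dark, probably because they switch on less easily.

Here, Ai14 can label the thalamic pathway well and miss callosal axons completely, probably because they are thin or spread out. You could approve a control region that receives direct input, and additional reporter brains would only repeat the error. Thalamic labeling is no sensitivity control for the callosum, so allow over a month for tracing first.

1. Inject one motor cortex with AAV2-CAG-Flex-ArchT-GFP, starting at 200 nL. No sufficient animal number is established, so use several and include large injections, because negatives from small ones say little.
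2. Wait three to four weeks.
3. Check that green cell bodies are tdTomato-positive and restricted to layer 6b on that side.
4. Examine serial sections through the callosum and opposite cortex, starting with the mirror-image area.
5. If branches reach your proposed control site, choose and verify another before scheduling stimulation.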